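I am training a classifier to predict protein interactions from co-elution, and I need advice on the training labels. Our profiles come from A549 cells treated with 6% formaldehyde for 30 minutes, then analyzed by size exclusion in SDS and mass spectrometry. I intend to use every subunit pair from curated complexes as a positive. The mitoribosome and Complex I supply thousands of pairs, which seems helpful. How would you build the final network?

First find out which reference complexes survived your preparation, grouping them by compartment. A database records what assembles in cells, whereas your column shows what was linked firmly enough to resist SDS. Expect the small mitoribosomal subunit and most of Complex I to be monomeric, even if cytosolic complexes look excellent. Labeling their pairs as positives would teach the classifier that free proteins of similar size interact.

Divide the apparent mass of every peak by that protein's monomer mass, using a calibration made in SDS. Discard void peaks and those with ratios of roughly two or below. Remove complexes whose subunits cluster near one from both training and test sets, however well their profiles correlate, and do not recycle them as negatives. Then train and score on the remaining peaks.

Inspect the other matrix complexes individually, including the large mitoribosomal subunit, because the evidence is too slight to say they all fail. A native separation can confirm assembly and supply the lost interactions. Without one, report those parts of the network as unassessed.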